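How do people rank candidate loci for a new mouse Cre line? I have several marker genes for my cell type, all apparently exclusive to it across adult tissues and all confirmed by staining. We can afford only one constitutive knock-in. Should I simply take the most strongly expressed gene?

Rank them by developmental history before strength. Staining tells you where a gene is active now, whereas Cre leaves a permanent mark that passes to daughter cells. Mouse Tnfrsf17 (BCMA) shows how far these can diverge. Its direct reporter picks out only antibody-secreting cells in adults, but constitutive BCMA-Cre labels the whole body, apparently because of transient transcription at the 4- to 8-cell stages.

Make a table from available embryo transcriptomes, with one row per candidate. Give separate columns to oocytes, zygotes, 2-, 4- and 8-cell embryos, morulae, blastocysts, and each time point through implantation and shortly afterward. Those last columns matter, since Cre at Slc16a2 spares blastocysts yet marks virtually everything by embryonic day 10.5.

Prefer a candidate that is silent throughout. No safe expression cutoff is known, so the table indicates risk only. If every candidate fires early, consider CreERT2 induced in adulthood, with uninduced controls.

Whichever you build, cross it to a reporter and examine blood and solid organs in the first litter, alongside reporter littermates lacking Cre, before breeding more.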